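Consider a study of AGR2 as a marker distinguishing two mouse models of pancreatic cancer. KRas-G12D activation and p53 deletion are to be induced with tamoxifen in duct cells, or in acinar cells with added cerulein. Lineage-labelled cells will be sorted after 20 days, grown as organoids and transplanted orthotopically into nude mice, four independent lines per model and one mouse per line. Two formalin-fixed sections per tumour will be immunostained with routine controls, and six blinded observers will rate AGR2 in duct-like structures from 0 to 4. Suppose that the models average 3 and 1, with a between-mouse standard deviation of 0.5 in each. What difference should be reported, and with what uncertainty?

Immunostaining preserves tissue architecture, so observers can rate AGR2 in a chosen compartment, here the duct-like structures. Multiple sections and observers improve the measurement of each tumour, but they do not add biological replicates. Their ratings should be averaged into one score per mouse, giving four independent values per model because each mouse carries a different line.

Tumour cells can lose AGR2 during epithelial-to-mesenchymal transition, which raises the question of whether one model simply contains more such cells. That could distort a bulk lysate or a whole-section average. Cells that have become mesenchymal, however, lose their glandular organisation and fall outside the structures being rated. To explain a two-point gap, partial transition would have to suppress AGR2 across much of the still duct-like epithelium in one model, and nothing here suggests that. Even then, the staining would distinguish the models, so the comparison stands.

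The estimated difference is 3 − 1 = 2 score units. Its standard error is 0.5 × √(1/4 + 1/4), or about 0.35. With six degrees of freedom, the 95% t multiplier is 2.45, giving a margin of about 0.87. The between-mouse standard deviation already includes whatever section and observer noise remains after averaging, so no further term is needed. The interval is approximate because it treats the steps of an ordinal scale as equal, and the result should be expressed in score units, since a score of 3 does not imply three times the protein of a score of 1.

Report that AGR2 staining in duct-like structures is **2.0 points higher on the 0 to 4 scale in the higher-scoring model (95% confidence interval about 1.1 to 2.9; four independent lines per model)**. The corresponding t statistic is about 5.7, with a two-sided p of roughly 0.001, supporting AGR2 as a marker that distinguishes these two models.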